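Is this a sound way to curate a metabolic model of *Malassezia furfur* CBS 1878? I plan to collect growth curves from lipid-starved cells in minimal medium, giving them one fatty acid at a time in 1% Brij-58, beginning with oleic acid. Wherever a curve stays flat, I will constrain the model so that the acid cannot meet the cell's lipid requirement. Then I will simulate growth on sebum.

Each curve comes from cells responding to an acid and its carrier together. Under your conditions, this strain can fail to grow on oleic acid in Brij-58 although it can use that acid, so your model could inherit a false constraint. The cause is unknown.

Supply each acid at 1 mM in 1% Tergitol NP-40, which supports growth with oleic or palmitic acid but not alone. Score against Tergitol-only cultures, since leftover lipid may give weak growth. Change the carrier before collecting data, and never block a reaction on one carrier's negative result.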